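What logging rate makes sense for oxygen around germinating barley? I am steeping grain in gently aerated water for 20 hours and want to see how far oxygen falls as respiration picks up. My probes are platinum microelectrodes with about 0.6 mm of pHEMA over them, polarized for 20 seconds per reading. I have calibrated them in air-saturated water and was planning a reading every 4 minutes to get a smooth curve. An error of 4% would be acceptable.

Start with hourly readings. Four minutes may let oxygen diffuse back, but each pulse can also leave this kind of probe reading slightly higher. Over a day, expect something like a two-thirds gain with 2-minute readings, compared with a few percent hourly. Your 300 pulses could add about 30% and hide part of the decline.

Work out the shortest interval as kT/E. With drift k of 0.1% per pulse, duration T of 1,200 minutes and tolerance E of 4%, you get 30 minutes, or 40 pulses altogether. Such a thick coating takes over half an hour to follow most of a change anyway.

The value of k is only a starting guess. Hold three or more probes on each schedule, half-hourly and hourly, in protein-free buffer at steady oxygen and temperature for 20 hours. Fit the mean magnitude from each pulse's final 5 seconds against time, then use k = 100 × slope × interval / initial magnitude.

Repeat your air calibration after steeping, too. Protein from the grain may lower sensitivity and disguise the gain.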